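Reading hastily, I'd give bound metals all the credit when SOD1 stops aggregating after copper and zinc are restored. But reloading this enzyme can also oxidize its cysteines, which may contribute. Similarly, joining pure amino esters using heat and base can yield mixed stereoisomers, probably because protons come off and return. Both procedures reach parts of the molecule that nobody meant to touch.

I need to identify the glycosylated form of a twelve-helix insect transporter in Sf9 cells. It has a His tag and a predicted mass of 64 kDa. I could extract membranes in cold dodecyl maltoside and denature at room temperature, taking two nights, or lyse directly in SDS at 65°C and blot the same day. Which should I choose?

The quick route applies more energetic conditions to a delicate molecule, which invites unplanned changes. Heated SDS matches the metal loading or hot base, and the helices match the cysteines or stereocentres. If they clump on unfolding, I'll see too little monomer and an additional species that I could wrongly credit to the cells.

In a multipass protein, this treatment can leave most of the signal in one aggregate band only about a quarter above the monomer. That resembles a glycoform, especially when the true glycosylated monomer runs below prediction. For my transporter it's only a suspicion, so I'll take the slow route and keep one quick sample for comparison. Membranes get 1% dodecyl maltoside overnight at 4°C, and the cleared extract gets reducing SDS buffer overnight on the bench. I'll assign bands only after running both, treating any that grows at a lower band's expense in the hot sample as probable aggregate.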